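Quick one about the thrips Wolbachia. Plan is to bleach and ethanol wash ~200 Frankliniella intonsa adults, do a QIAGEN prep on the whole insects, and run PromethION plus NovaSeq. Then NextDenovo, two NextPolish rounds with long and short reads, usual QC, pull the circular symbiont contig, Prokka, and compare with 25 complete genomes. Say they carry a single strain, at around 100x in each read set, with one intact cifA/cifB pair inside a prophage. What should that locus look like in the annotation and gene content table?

My first thought is whether a whole-insect assembly could lose or break these genes. Host DNA consumes reads, but 100x on the symbiont in each read set is ample. Nanopore homopolymer errors could frameshift a long gene like cifB, yet two polishing rounds with that much Illumina coverage should leave very few across the genome. With one strain and one cif pair, short reads should map unambiguously, so a false pseudogene is unlikely.

I also wonder about the prophage, since repeats and insertion sequences can collapse. However, even moderately sheared DNA should give reads spanning insertion sequences of roughly 1 to 2 kb, and losing a unique, well-covered locus from a circular assembly that passes QC is improbable.

That leaves naming. Prokka's default databases may not recognize Cif proteins, so it may call them hypothetical proteins or assign a domain-based description. That affects a text search, but leaves gene prediction and sequence-based ortholog clustering intact.

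I therefore expect two adjacent, full-length coding sequences on the same strand, with cifA (roughly 1.3 to 1.5 kb) just upstream of cifB (roughly 2 to 4 kb, considerably longer in some types), within a WO prophage region, probably near ankyrin repeat and transposase genes. The gene content table should show both as present, intact and single copy. I would identify their rows by protein similarity to known CifA and CifB, allowing for divergent types falling into separate clusters among the 25 comparison genomes.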